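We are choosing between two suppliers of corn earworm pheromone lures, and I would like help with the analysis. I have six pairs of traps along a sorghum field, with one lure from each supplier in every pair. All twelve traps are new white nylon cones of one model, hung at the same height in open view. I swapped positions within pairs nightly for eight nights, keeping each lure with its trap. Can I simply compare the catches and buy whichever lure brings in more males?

Yes, the ordinary paired comparison is right here. Catch can misrepresent a lure when the traps differ in brightness, since night-flying males seem to find a pale trap against foliage more readily than a dull one. Had one supplier's lures gone into bare wire and the other's into white nylon, you could not have separated lure from trap. Your twelve cones are the same model, color and age, so neither lure has a visual advantage.

1. For each pair and night, divide each trap's catch by the pair's total. This allows for changes in the number of moths flying. A pair that caught nothing gives no share that night.
2. Average one supplier's share over the nights within each pair, giving six values.
3. Calculate their mean and its confidence interval, and compare it with one half.
4. Inspect the raw counts to make sure a few sparse nights are not driving the answer.

If one lure clearly leads, buy it. Otherwise, choose on price and availability. The traps can stay as they are.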